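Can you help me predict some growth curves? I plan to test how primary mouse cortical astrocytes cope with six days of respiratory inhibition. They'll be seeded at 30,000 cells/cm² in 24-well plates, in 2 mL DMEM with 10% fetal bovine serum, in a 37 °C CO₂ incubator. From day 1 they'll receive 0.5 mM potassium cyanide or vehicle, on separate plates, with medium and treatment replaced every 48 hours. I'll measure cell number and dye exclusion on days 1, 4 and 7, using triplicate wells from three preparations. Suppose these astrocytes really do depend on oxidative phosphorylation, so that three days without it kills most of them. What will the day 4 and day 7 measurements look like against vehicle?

Both days will probably look much like vehicle, with high dye exclusion and similar or somewhat lower cell numbers, even though the cells need oxidative phosphorylation.

The reason is that the cyanide will not stay in the wells. HCN has a pKa near 9.2, so at pH 7.4 about 98% of the dose becomes volatile HCN. It escapes from a vented plate at 37 °C over a period of hours, and some also reacts with cystine and any pyruvate in the medium. Inhibition of cytochrome oxidase is reversible, so respiration resumes as the concentration falls. Dosing every 48 hours therefore gives short interruptions that glycolysis can probably bridge, each followed by a long recovery. The cells never experience three continuous days without respiration.

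To test their dependence, use a nonvolatile inhibitor such as antimycin A, and confirm that oxygen consumption is still suppressed just before a medium change. Under your assumption, most cells would then be dead or detached by day 4, with very few left on day 7.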